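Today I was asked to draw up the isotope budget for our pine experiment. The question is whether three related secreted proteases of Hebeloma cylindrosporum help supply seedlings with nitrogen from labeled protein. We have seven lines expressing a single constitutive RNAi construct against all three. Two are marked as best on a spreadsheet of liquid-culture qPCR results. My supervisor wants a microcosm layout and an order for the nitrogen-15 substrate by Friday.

What would unchanged nitrogen transfer mean? I couldn't call the proteases unnecessary without knowing they were suppressed in the microcosms. The spreadsheet can't establish that, because constitutive silencing can fail for some family members during life with a host, and some may climb above wild type. Reports are few and concern pathogens, but an unlabeled pilot will check Hebeloma before we spend the isotope.

Friday's layout will therefore leave the lines unnamed. After a wild-type time course to locate early and late induction, I'll set up all seven with pine and unlabeled protein, alongside wild type and empty vector, in triplicate per harvest.

From mycorrhizas and their attached mycelium, I'll measure every protease transcript, untargeted paralogs included, priming outside the insert. After checking that efficiencies approach 100%, I'll calculate 2^(−ΔΔCq), normalizing first to stable fungal-only references and then to wild type from matching tissue and dates.

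The label goes to independent lines with each target reduced there. Extra microcosms will let me confirm expression and total protease activity during labeling. If a protease always escapes, I'll propose a new construct or a question about the other two.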